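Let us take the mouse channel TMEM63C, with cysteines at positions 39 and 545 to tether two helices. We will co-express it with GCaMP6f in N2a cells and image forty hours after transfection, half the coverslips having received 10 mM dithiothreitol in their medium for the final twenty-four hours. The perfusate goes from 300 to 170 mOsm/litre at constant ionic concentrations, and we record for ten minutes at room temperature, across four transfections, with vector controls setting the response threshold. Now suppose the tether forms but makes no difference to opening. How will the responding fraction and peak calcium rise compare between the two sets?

At first sight, we expect the two sets to match. If the tether has no effect on opening, reducing it should change neither the responding fraction nor the peak calcium rise.

That assumes dithiothreitol acts only on our disulfide. A few minutes of exposure might come close, but 10 mM for twenty-four hours is severe. The reagent enters cells, and even 1–2 mM disrupts disulfide formation in the endoplasmic reticulum and triggers the unfolded protein response within hours. Although it gradually oxidises in medium, we should expect reduced protein synthesis, impaired delivery of membrane proteins, disturbed calcium stores, and considerable rounding or death. Only one set suffers this, during much of the time when it should be making channel and sensor. Four transfections will simply reproduce the bias, and a threshold from vector controls cannot correct for lost channels or unhealthy cells.

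We would most likely see fewer responders and smaller peaks after treatment, with raised resting calcium compressing the relative signal, although leaky survivors could give spurious responses. To test the tether, we should instead reduce for roughly five to ten minutes just before imaging, confirm that the bond breaks, and treat wild-type, single-cysteine and vector cells alike.

As designed, we cannot expect matching results. The sets will probably differ even with a harmless tether, and we could not attribute that difference to freeing the helices.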